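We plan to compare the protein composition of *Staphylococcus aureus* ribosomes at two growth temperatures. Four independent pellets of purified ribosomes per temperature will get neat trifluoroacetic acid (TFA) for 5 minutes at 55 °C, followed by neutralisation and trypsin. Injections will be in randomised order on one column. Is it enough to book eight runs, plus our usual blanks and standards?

Instrument drift is the usual concern with a booking like this, but your randomised order guards against it. What catches my eye is a brief chemical extraction paired with a sturdily walled organism, since contents that stay enclosed get scored as missing. With whole *S. aureus* cells, TFA can yield around a third of the peptides obtained by bead-beating, perhaps because the wall is incompletely disrupted. Neither killing nor protein yield reveals this, so whole cells would call for extra runs to compare identifications.

However, that problem requires cells that still need opening. Your pellets are purified ribosomes, with no wall between the acid and the protein, so there is no lysis comparison to schedule. Treat them as planned, neutralise with nine volumes of 2 M Tris base, and book your eight runs.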